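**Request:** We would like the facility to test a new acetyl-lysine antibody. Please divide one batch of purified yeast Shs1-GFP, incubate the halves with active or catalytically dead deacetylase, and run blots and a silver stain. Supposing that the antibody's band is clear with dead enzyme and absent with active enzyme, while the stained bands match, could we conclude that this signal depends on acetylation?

**Reply:** Protein degradation would be the usual objection, but matching stained bands would dispose of it.

You are also reading a modification on a tagged protein, and attachments can change how their carriers are treated in cells. C-terminal GFP considerably weakens Shs1's acetylation signal, which is why we measure native levels on untagged Shs1 recovered through Cdc11-GFP.

That loss misleads when the fusion is used to estimate the native level, or when no signal is left to examine. Neither applies to your supposed result. Both halves start with identical material, and the control shows that enough signal remains.

So yes, you could conclude that recognition of this band depends on acetylation. Send the Shs1-GFP as planned, and we will run the halves side by side.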